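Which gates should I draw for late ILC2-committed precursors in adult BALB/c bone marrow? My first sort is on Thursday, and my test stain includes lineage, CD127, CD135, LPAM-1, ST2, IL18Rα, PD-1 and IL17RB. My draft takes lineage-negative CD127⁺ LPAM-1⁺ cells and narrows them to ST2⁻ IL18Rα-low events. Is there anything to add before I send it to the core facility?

**Best answer:** Sort live singlets that are Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, and leave LPAM-1 (α4β7) ungated. Your draft loses the target twice. First, α4β7 goes down when IL17RB comes up, so few late precursors pass a positive gate. Second, IL18Rα stays on throughout commitment and drops only once cells have ST2, so the precursors also fail your IL18Rα-low gate. Before Thursday, regate your test file and overlay α4β7. Expect it to be bright on the uncommitted PD-1⁺ IL17RB⁻ progenitors and dim on the cells you want.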